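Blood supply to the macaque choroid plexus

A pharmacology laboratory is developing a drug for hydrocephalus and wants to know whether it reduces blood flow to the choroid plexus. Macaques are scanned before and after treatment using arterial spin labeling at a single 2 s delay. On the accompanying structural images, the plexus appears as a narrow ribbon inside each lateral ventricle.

Standard partial volume correction divides the signal between gray and white matter, wrongly treating ventricular fluid as silent. Labeled water crosses into that fluid, survives for seconds, and gets counted as plexus. Expect inflation on the order of 30%, and more with long labeling and delays.

Instead, model cerebrospinal fluid (CSF) routinely. Confirm that the plexus is segmented as gray matter, and register the gray, white and CSF fractions to the difference images. Across the plexus and surrounding fluid, regress each 5×5 patch on those fractions:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

Calculate flow from the gray coefficient, mGM, and compare it before and after dosing. If the plexus receives a separate column, retain the CSF column too.

It is tempting to interpret falling mCSF as reduced water transfer from blood. However, this coefficient also absorbs signal from choroidal arteries and cannot measure exchange.

The expected size comes from limited human evidence, and improved accuracy only from simulations. Refit without CSF to see how much the choice matters in macaques.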